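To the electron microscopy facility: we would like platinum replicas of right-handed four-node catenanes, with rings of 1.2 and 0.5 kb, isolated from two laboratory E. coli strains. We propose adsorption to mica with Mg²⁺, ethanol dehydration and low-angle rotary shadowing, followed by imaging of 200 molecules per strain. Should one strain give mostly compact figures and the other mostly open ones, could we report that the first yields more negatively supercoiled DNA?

Thank you for the details. A replica records a molecule after it has adapted to its support, whereas your claim concerns its earlier state. When two influences shape an object and mounting changes how one of them shows, the familiar meaning of a compact outline can fail.

Your two influences are supercoiling and interlinking. On Mg²⁺-treated mica, small negatively supercoiled circles keep few of their plectonemic crossings. Right-handed interlinking, meanwhile, favours positive writhe, which probably folds a nicked ring readily but is opposed in an underwound one. Your compact sample might simply contain more nicks, and your report would rank the strains backwards.

By AFM in liquid, nicked catenanes of nearly this geometry do look more clustered than supercoiled ones. We don't know whether that holds with your ring sizes, or after dehydration and shadowing, so we would need to calibrate. Please send a gel-verified supercoiled catenane, an enzymatically nicked portion of it, and the same pair for an unlinked plasmid of about 2 kb. We will shadow all four alongside your samples and classify shapes before excluding any tangles. The plasmids should reveal how much writhe survives, and the catenanes which state looks more compact. For the claim about the strains, please measure nicked fractions on a plain agarose gel and compare supercoiling on a chloroquine gel.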